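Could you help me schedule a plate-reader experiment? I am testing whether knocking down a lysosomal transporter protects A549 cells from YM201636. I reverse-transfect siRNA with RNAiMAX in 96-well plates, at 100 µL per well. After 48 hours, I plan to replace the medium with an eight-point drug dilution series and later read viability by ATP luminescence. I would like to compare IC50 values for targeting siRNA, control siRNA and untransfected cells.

Wash every well at least three times with warm complete medium before adding the dilution series. One exchange leaves transfection reagent behind, and YM201636 can come out of solution in its presence. Transfected wells would then see less drug and could appear protected. Waiting 48 hours has not been shown to prevent this.

1. Make the dilutions in fresh medium, using reservoirs that have never held RNAiMAX.
2. Remove the old medium, gently add about 100 µL of drug-free complete medium, rock, and remove it. Complete three rounds, keeping the cells wet and including vehicle and untransfected wells.
3. Add the treatments and start the clock.
4. Use clear-bottomed plates to inspect for particles after dosing and before reading, with transfected vehicle wells as your reference.
5. Include reagent-only wells and check that they vacuolate as strongly as untransfected wells at matching doses. A partial dose can still produce vacuoles.

If particles appear or reagent-only wells respond less, rerun with extra washes before increasing concentrations. The evidence is a bench observation that does not cover every reagent, so these checks matter.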